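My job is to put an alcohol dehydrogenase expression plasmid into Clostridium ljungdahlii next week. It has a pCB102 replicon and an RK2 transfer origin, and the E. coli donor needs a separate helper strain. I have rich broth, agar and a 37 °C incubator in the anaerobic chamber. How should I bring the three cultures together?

Broth would be easiest, but the DNA moves only while cells are touching. Things suspended in liquid can part as readily as they meet, and taking the liquid away probably pins them against their neighbours. My plasmid needs two such meetings, helper with donor and donor with recipient. In broth or on damp agar I could get nothing, and end up blaming the construct.

Wetness is known to reduce yield with this recipient, so I'll start with the plates. They get two days unsealed and inverted at 37 °C, followed by time to become anaerobic. A few minutes in the hood is unlikely to do. I'll harvest 40 mL of recipient at OD600 0.2–0.3, 40 mL of donor and 10 mL of helper, wash the E. coli anaerobically, and combine everything in roughly 100 µL. Once spread, it stays unbagged for 12–20 hours and must dry completely.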